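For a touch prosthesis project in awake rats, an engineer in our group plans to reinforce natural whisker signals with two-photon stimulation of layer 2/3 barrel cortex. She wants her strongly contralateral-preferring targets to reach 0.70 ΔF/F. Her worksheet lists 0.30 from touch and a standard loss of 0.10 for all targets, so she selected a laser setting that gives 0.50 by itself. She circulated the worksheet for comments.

This setting risks overshooting to 0.80. In mouse barrel cortex, cells that touch drives well give approximately the light response plus the touch response, and the loss of about 0.1 ΔF/F applies to untuned or ipsilateral-preferring cells. She should therefore start her tuned targets at 0.40 from light and reserve the allowance for those other classes. Rats may differ, so she needs to interleave light, touch, paired and blank trials. Subtracting the paired response from the sum of the separate ones, class by class, will show where compensation is needed.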